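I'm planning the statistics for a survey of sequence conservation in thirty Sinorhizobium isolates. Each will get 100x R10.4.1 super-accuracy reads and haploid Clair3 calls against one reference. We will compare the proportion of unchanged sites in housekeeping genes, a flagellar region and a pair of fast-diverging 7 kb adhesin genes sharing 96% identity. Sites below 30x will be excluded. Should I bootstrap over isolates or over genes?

Either bootstrap assumes that a difference is equally detectable in every class, but one of yours consists of near twins that change quickly. When similar sequences both drift from their references, reads can be credited to the wrong twin. The resulting split vote may yield no call, so differences vanish just where they are plentiful.

Here, adhesin reads carrying the reference base could dilute a real SNP in the partner gene. Your 30x filter would let the site through, because swapping reads can leave depth intact. Adhesin conservation would be overestimated, and resampling would only put an interval around the biased figure. How often this happens is unknown, so there is no correction factor.

Resample isolates, grouping close relatives, but first change the scoring: in a long, variant-dense repeat, a covered site with no call cannot automatically count as unchanged. For each isolate, count differences in 100 bp windows, including uncalled ones in the pileup. Where the adhesins exceed background, compare their allele fractions with single-copy noise. Repeat the calling in Medaka with the matching basecaller model, as it has some narrow support for this problem, whereas most callers share Clair3's blind spot. Then derive each gene from reads anchored in its unique flanks, or from a spanning assembly. Score sites as changed, unchanged or unresolved, and report the unresolved share beside each estimate.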